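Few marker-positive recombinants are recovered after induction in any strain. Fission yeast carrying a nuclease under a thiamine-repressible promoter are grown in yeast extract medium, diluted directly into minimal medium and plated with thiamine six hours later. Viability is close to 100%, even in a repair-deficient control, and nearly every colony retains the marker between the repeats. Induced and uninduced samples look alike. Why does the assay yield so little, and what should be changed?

The nuclease is almost certainly not being expressed in time. Yeast extract is rich in thiamine, which fission yeast stockpiles and must dilute through growth before an nmt promoter turns on. Expression takes roughly 12 to 16 hours even after washing, and direct dilution carries over more thiamine. Plating on thiamine at six hours therefore ends the experiment before cutting begins, which explains the retained marker and the survival of the repair-deficient control.

Change the induction as follows:

1. Grow the preculture in EMM with the required supplements and about 15 µM thiamine, maintaining selection for the nuclease plasmid, if there is one, and for the marker between the repeats.
2. Wash log-phase cells three times in thiamine-free EMM, then split them into cultures with and without thiamine. Avoid standard yeast nitrogen base, which contains it.
3. Supply the nutrients needed by both parental cells and recombinants, so that marker loss is not selected against.
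4. Grow at 30 °C, diluting to maintain log phase, and sample at 0, 16, 20, 24 and 48 hours.
5. Plate on nonselective and selective media containing thiamine. Calculate recombinants per viable cell, then replica plate to distinguish deletions from conversions.

Pilot this with the wild type and the repair-deficient control. Successful induction should raise recombinant frequency and marker loss in the former and reduce viability in the latter. Choose the earliest time with a strong response, because longer growth lets faster-growing cells distort the frequencies.

If nothing changes by 24 to 48 hours, measure cutting by Southern blot or qPCR across the site, alongside nuclease transcript or protein. Absent expression points to the construct or contaminating thiamine, so use fresh transformants and medium. Expression without cutting suggests a mutated site or inactive nuclease, both of which leaky expression selects for, so sequence them and return to frozen stocks. If the experiment requires a rapid, synchronous break, switch to the uracil-inducible urg1 system.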